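Can you know what a dose will do without knowing the surroundings? Targocil stops staphylococci growing in broth by blocking export of a wall component. Put them in human serum, and that component can pile up despite far more drug. We don't know why.

Or take intestinal cells cultured with little oxygen above them. A fasting level of bile can wreck the sterile cell layer. Include gut bacteria, themselves harmful without the bile, and the layer holds. That isn't understood either.

Both times, the less lifelike system gives way more readily. Now try this.

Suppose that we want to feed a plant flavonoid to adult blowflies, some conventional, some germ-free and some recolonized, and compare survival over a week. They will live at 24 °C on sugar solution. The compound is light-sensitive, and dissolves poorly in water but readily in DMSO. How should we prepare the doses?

Our germ-free insects are the less lifelike system, like the broth culture or sterile layer, and the solvent could be their bile. Choose its level on conventional insects, and we might blame the flavonoid for solvent deaths.

For blowflies, that's a suspicion. In Drosophila, 2.5% DMSO can kill germ-free adults while sparing conventional ones, by an unknown route, and no control restores the lost curve. So start near 0.25% for everybody. Make fully dissolved stocks at four hundred times each dose. Then test vehicle against plain sugar for a week in every group, recolonized included, and cut the solvent further if survival differs.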